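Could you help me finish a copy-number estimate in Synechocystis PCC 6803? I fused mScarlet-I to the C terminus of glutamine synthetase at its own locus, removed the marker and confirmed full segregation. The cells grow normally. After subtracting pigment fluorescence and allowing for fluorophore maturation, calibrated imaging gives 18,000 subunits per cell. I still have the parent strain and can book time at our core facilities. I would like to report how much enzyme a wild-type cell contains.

A fluorescence count describes the tagged strain, and tagging can make a protein scarcer even with native regulation intact. Calibration cannot recover molecules that are absent. In Synechococcus elongatus, limited evidence suggests that C-terminal mNeonGreen-3xFLAG roughly halves abundance. Your organism and tag differ, so measure your own factor.

1. Grow about four cultures each of the tagged strain and its parent side by side, under your imaging conditions.
2. Analyze whole-cell lysates by mass spectrometry, using native glutamine synthetase peptides present in both strains.
3. Normalize to the bulk proteome. Binding partners make poor controls because they can fall along with the fusion.
4. Calculate r, the tagged abundance divided by the wild-type abundance, and report 18,000/r. A ratio of 0.5 would mean 36,000 subunits, whereas a ratio of 1 would leave your count unchanged.
5. Run a western blot to look for free fluorophore, which would inflate the count.

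Until you have r, label 18,000 as the abundance of the fusion and say that the wild type may contain considerably more.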